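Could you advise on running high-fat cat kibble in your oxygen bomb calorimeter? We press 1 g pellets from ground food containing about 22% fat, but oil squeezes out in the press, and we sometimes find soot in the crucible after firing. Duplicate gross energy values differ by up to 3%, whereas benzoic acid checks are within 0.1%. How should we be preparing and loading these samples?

Skip the press and burn a smaller sample. Oil loss is the likeliest cause of your scatter, followed by incomplete combustion and uneven subsampling. Your benzoic acid checks show that the calorimeter itself is fine.

- Grind about 50 g of frozen kibble in short bursts so the fat doesn't smear. Let it reach room temperature in a sealed jar, then remix.
- Weigh 0.5 to 0.7 g directly into the crucible, to 0.1 mg, and tap it down so any oil stays with the sample.
- Rest a cotton ignition thread on the food, and include it in your fuse correction.
- Add 1 mL of water to the bomb if you calibrate that way, then fill slowly to the specified oxygen pressure, usually 30 atm, to avoid scattering powder.
- Reject any run that leaves soot, since it will read low.

Try five replicates from one jar, aiming for agreement within about 0.5%. If soot persists, check the fill pressure and drop to 0.4 g. If the powder spatters, use a gelatin capsule or combustion bag and subtract its separately measured energy. Clean burns that still disagree point to subsampling, so grind finer and remix.

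Weigh portions for dry matter at the same time, because a one point shift in moisture changes gross energy by about 1%.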